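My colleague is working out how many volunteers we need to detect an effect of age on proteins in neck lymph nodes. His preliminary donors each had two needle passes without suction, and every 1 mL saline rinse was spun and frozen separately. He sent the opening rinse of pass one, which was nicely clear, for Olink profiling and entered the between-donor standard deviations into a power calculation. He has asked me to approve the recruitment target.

Choosing the clearest tube is what nearly anyone would do, but it may have inflated this target. With only microliters diluted about a hundredfold, first passes can recover protein poorly and erratically, which masquerades as variation between people.

Before recruiting, assay each donor's first rinse of pass two, regardless of redness. Check carryover against finger-prick blood collected in an identical needle, rinsed with 1 mL and processed alike. Support for preferring pass two is limited, so compare both passes on abundance, between-donor correlation and proteins undetected in matched blood. Then recalculate using the better pass.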